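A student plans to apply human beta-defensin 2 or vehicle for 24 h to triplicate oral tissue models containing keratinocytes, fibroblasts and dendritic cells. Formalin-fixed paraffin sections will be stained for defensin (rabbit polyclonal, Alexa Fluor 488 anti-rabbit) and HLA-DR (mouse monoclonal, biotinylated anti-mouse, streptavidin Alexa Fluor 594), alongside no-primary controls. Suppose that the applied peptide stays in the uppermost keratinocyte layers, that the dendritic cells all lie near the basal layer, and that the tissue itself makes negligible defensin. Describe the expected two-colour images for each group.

Let's draw the tissue with the applied peptide at the top and the dendritic cells near the bottom, then see whether processing moves either signal. Defensin is small and soluble, so washes and solvents could remove some. However, it is cationic, sticks to cell surfaces and has lysines that formalin can crosslink. We might lose brightness, but we have little reason to expect it to relocate to basal cells.

Could those cells turn green anyway? Their own defensin is negligible by our premise, and their Fc receptors are largely inactivated by fixation and embedding. Alexa Fluor 594 gives very little signal through a proper 488 filter set. Formalin does produce green autofluorescence, especially in matrix and keratinized layers, but that would also appear in vehicle and no-primary sections. The polyclonal could bind something unrelated, which the vehicle sections would reveal. Any of these would have to be bright and concentrated in dendritic cells to mimic uptake, and nothing here suggests that.

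On the red side, streptavidin can bind endogenous biotin, particularly after heat retrieval. We would see that as granular background in the no-primary control and could remove it with a biotin block. The anti-mouse antibody could also recognize rabbit IgG and turn the surface band yellow. No-primary sections would miss that, but a cross-adsorbed secondary makes it unlikely, and omitting just the mouse primary would check it.

So in treated models we expect a green band in the uppermost keratinocytes and separate, scattered red HLA-DR-positive cells near the basal layer, with essentially no yellow overlap. Vehicle models should show similar red cells without the green band. Keratinocytes and fibroblasts should be largely red-negative, since they normally need a stimulus such as interferon gamma to express HLA-DR. No-primary controls should show only faint background in both channels.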